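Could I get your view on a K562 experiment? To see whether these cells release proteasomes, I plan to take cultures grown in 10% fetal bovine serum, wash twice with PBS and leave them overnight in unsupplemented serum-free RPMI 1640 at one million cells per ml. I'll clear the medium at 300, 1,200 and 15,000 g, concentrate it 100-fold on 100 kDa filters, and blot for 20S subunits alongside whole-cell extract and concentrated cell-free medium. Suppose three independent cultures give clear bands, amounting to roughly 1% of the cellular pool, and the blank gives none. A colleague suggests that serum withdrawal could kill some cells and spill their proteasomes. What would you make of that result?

If I imagine reporting active release and later being proved wrong, I ask what my controls missed. The blank excludes signal from the medium and filters, and the extract shows that the antibody works. Neither tells me how proteasomes left the cells. The spins remove corpses and debris, but soluble 20S particles from ruptured cells stay in the supernatant and are retained by the filter exactly as secreted ones would be.

How much rupture would I need? Since the signal is 1% of the cellular pool, lysis of about one cell in a hundred would supply all of it, or a few in a hundred allowing for recovery losses. Even healthy K562 cultures commonly contain a few percent dead cells, and washing followed by overnight serum withdrawal is likely to add some. A reassuring 97% viability would therefore settle nothing, especially as disintegrated cells escape counting. Three cultures would simply reproduce the same leakage.

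I could also suspect bovine proteasomes carried over from serum, but two washes should leave too little to explain clear bands.

I would conclude that proteasomes are present in the medium, but that your colleague's explanation could readily account for all of them. To distinguish release from leakage, I would measure lactate dehydrogenase in unconcentrated medium as a fraction of the cellular total, and process a series of deliberately lysed cells, say 0.5–5%, through the same incubation and concentration. Only a 20S-to-marker ratio clearly above that of the lysis standards would support selective release.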